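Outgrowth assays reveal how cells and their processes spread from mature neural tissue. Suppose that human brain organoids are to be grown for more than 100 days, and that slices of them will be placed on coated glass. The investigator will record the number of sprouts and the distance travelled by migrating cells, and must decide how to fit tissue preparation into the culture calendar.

Sectioning belongs on the day of plating. Cut the intact organoids into 200–250 µm slices, allow 1–3 hours of recovery in the incubator, and transfer them to the glass. Tissue prepared this way attaches and sprouts. Slicing young organoids to avoid necrosis is tempting, but slices stored afloat for days or weeks fail to adhere, for reasons not yet understood. Some core necrosis is the better bargain. In cortical organoids, the dead centre tends to fall away, leaving a viable ring that attaches and produces outgrowth. Plate these rings along with the complete slices.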